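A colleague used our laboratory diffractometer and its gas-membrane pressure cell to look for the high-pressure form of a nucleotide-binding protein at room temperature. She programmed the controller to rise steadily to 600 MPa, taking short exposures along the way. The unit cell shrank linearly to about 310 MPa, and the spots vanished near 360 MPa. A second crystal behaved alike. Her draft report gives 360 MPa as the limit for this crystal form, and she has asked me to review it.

Hold a fresh crystal near 240 MPa for 12–16 hours before letting the controller go higher. That is two-thirds of the failure pressure and within the linear range. Keep the crystal even if its spots weaken there.

The report shows only where continuous compression fails, which can understate the usable range twofold or more. A ramp through a conformational transition probably leaves a mixture of conformers that destroys lattice order, whereas cooperative switching is slow. A smooth membrane drive does not supply the long wait, and recovery at 600 MPa cannot be assumed.

Next morning, measure the sample pressure again and climb. Steps of 50 MPa every 5–10 minutes are reasonable, though untested. Collect when pressure and cell dimensions settle, then look for a break in volume against pressure, which may be an expansion.

Evidence for this approach is narrow, so if it fails, try another crystal with a longer hold or a different holding pressure. It is unlikely to rescue unfolding or a conformer that cannot fit the lattice. The stated limit should await these checks.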